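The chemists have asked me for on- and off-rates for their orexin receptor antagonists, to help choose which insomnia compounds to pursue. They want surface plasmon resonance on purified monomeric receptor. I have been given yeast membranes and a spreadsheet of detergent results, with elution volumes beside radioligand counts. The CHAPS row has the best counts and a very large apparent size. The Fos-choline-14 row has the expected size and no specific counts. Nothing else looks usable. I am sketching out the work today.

My rates will only be as good as the protein on the chip. Inactive monomers tell me nothing, and the CHAPS material would give me kinetics for clusters. I first need a preparation using both detergents.

The proportions matter most. Choosing by counts would push me toward mostly CHAPS, which is exactly what lets oligomers return. I want only 0.1%, around a fifth of its critical micelle concentration, to preserve binding within micelles supplied by Fos-choline-14.

That means 0.25% Fos-choline-14 with 0.1% CHAPS for extraction, followed by 0.1% apiece for affinity capture and gel filtration. I must not wash Fos-choline-14 down below CHAPS along the way. I will purify with 1 µM ligand, removing it before kinetics, and one part cholesteryl hemisuccinate per ten parts detergent by weight.

I am borrowing these numbers from a single receptor, MT1. Before booking the instrument, I will check particle size by electron microscopy and run saturation binding on the monomers. Bmax in pmol/mg times kDa, divided by a million, gives my apparent active fraction, which could be just a tenth and would limit my signal.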